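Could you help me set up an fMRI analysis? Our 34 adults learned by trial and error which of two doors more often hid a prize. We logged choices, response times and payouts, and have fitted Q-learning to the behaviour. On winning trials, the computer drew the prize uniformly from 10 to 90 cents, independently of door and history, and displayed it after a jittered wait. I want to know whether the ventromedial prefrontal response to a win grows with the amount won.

Most people would start by modulating the win event by prize size, and that is the right analysis here.

Extra care is needed when ventromedial prefrontal activity during a decision is attributed to the chosen option's learned value. That value climbs together with confidence in the choice, so the two must compete in one model, using ratings from every trial. Your amounts, however, are drawn independently and revealed afterwards. Among wins, a sure choice is no likelier than a guess to earn 90 cents. Decision confidence therefore cannot produce a slope on amount, and you need no new ratings.

1. Model door onset, button press, winning feedback and empty feedback as separate events.
2. Add the mean-centred amount as a modulator of winning feedback only.
3. Convolve with the haemodynamic response, and include your usual motion and drift terms.
4. Average the amount coefficient within an independently defined ventromedial prefrontal mask, and run a one-sample t-test across participants.

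A reliably positive slope supports your claim that larger wins evoke larger responses.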